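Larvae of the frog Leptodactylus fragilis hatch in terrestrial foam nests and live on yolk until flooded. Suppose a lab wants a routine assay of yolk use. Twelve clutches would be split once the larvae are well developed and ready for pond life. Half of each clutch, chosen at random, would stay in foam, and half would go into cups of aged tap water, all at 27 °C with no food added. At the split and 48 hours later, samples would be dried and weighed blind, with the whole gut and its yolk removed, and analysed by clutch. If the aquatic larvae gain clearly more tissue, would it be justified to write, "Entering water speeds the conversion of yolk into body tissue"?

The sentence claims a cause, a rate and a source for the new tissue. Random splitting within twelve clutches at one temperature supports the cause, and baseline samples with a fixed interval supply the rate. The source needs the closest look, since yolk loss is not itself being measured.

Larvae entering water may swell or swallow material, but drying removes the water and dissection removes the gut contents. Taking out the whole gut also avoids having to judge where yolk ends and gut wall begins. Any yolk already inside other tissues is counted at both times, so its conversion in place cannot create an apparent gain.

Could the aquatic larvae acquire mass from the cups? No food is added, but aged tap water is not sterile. These larvae are ready for pond life, so they can presumably graze surfaces and collect settled debris as well as filter the water. I have no measurement of any of those supplies. Food absorbed during the two days would already be in the body when the gut came out, and the balance would record it exactly as it records tissue built from yolk.

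Whether such cups offer anything to swallow is a matter of experimental evidence, so far limited, and could not be calculated from this design. Nominally unfed larvae of this species can have brown gut contents and be forming feces within two days of entering apparently clean water, when their nest siblings still have yolk-filled coils. Those signs suggest feeding, although its contribution to growth is unknown and could be small. The proposed sentence needs it to be negligible, and nothing in the assay tests that.

The result would therefore justify "Larvae gain tissue faster in water than in foam", but would leave the source open. I recommend using that wording and scoring each gut for foreign matter and feces at dissection, with the foam siblings as the reference. A claim about yolk conversion should be reserved for an interval in which the aquatic larvae show neither.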